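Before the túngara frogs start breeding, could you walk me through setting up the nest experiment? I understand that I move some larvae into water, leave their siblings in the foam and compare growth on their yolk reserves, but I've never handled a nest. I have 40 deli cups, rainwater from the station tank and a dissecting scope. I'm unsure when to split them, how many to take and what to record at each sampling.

Split them at hatching, while they are still in the foam, usually about two days after laying. Timing varies with temperature, so practice on one nest first.

1. Collect six to eight separate nests the morning after laying. Slide a cup underneath and lift each with a little water, then keep it shaded and loosely covered.
2. Check twice daily by teasing open the edge. At hatching, euthanize ten per nest in buffered MS-222 as a baseline.
3. Using a wide-bore pipette, randomly assign 15 larvae to each of four cups per nest. Two get about 2 cm of rainwater, and two get foam on wet paper towel, so larvae can't drop into water. Handle both groups alike. Eight nests use 32 cups.
4. Sample three per cup at 12, 24, 48 and 72 hours, since yolk can go quickly. Photograph them from the side and below with a scale, recording total length, tail length, yolk area, Gosner stage, foreign gut contents, feces, deaths and temperature. Open the belly if it is opaque.
5. Preserve samples in 10% buffered formalin for later yolk and body dry masses, excluding gut contents and pooled by cup. Treat nests as your replicates.

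Filter the rainwater, through a coffee filter at minimum, and change water and cups daily. Even in clean-looking water, larvae may fill their guts with microbes and debris within two days, so compare their guts with those of their siblings in foam. Attribute growth to yolk alone only before foreign material appears, as later differences could also reflect feeding. Keep the foam humid, and if small portions collapse in your trial, use one larger portion per nest.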